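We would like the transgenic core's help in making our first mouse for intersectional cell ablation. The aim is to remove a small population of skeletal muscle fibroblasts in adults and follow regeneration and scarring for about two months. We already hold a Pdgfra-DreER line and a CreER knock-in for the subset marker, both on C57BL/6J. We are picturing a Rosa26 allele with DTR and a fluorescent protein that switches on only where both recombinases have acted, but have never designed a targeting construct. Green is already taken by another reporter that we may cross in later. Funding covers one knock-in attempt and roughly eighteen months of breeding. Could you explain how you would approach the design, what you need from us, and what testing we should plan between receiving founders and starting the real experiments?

We would build Rosa26-CAG-rox-STOP-rox-loxP-STOP-loxP-DTR-2A-tdTomato on C57BL/6J, after checking whether an equivalent can be imported. Please send both drivers' allele details, subset expression data and the green reporter's locus, since another Rosa26 allele restricts your crosses.

1. Test the construct in cells with neither, each and both recombinases before injection. Include DT, since leak too faint to see can still kill.
2. Confirm an intact, single-copy insertion in F1 offspring.
3. Check leakage in single-driver mice given tamoxifen and triple carriers without it.
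4. Measure labelling after five daily tamoxifen doses of 75 to 100 mg/kg, including other organs, because Pdgfra is widespread.
5. After two to three weeks' washout, pilot three DT doses of 10 to 25 µg/kg with DTR-negative controls, following repopulation for two months. Use intramuscular DT if other organs are labelled.
6. Pdgfra-DreER leaves most fibroblasts behind one possibly leaky stop. Check identically dosed, uninjured Pdgfra-DreER/DTR littermates for cell death and scarring, especially before extending DT, and keep this control genotype in your experiments.

Intercross your drivers now to save a generation.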